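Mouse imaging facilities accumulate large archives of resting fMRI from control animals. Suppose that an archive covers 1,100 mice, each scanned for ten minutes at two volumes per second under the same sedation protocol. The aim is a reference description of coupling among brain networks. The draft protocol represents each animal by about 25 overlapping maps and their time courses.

A small model does not necessarily yield dependable connections. When one map covers tissue with several distinct time courses, the fit must blend them, which probably introduces edges that change arbitrarily between individuals. In large human cohorts, raising stochastic PROFUMO (sPROFUMO) to 100–150 modes makes connectivity sparser and markedly more uniform. The broad networks persist, while new overlapping modes carry their constituent signals. This behaviour is not established in mice, so the procedure must test it.

1. Fit sPROFUMO at 25, 100 and 150 modes using every animal, without per-animal SVD reduction. Smooth modestly and evenly, scaling the human value of 5 mm FWHM down to suit the mouse brain.
2. Establish how many real modes remain in the group and in each mouse, discounting blanks and artefacts. Everything else depends on this count. Classic PROFUMO can prune a model to about 40, and adopting sPROFUMO does not by itself ensure more. Distrust maps correlating with the group below 0.1 or above 0.99.
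3. Link coarse and fine maps one to one by spatial similarity, retaining the unmatched modes and all their connections.
4. Obtain Tikhonov-regularised partial correlations, beginning at 0.01, take their inverse hyperbolic tangents, and correlate upper triangles between mice.
5. Probe a coarse network by weighting each animal's data with its map. Reduce to five components by individual and then group PCA, concatenate, and apply temporal ICA. Best matches in the larger fit support blending, though more candidates also favour that fit.
6. Repeat the probe after regressing out the other coarse time courses. A swing toward the coarse fit suggests that the added modes carry activity shared between networks.
7. Check for agreement imposed by the group prior. Re-estimate time courses without it, and see whether consistency persists and split halves identify each mouse.
8. Build the reference from whichever fit best predicts an otherwise unused trait, such as age, in held-out animals.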